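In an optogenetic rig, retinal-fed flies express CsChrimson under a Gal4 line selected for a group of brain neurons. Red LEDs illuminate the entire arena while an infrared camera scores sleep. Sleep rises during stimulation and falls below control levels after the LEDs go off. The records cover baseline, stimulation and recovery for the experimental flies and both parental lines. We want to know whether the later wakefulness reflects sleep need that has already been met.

Start with what the light reaches. It can excite every cell carrying CsChrimson, including any in the ventral nerve cord. As simple bookkeeping, write the effect during stimulation as B1 + C1 and the effect afterwards as B2 + C2, where B is the brain contribution and C is whatever depends on cord expression.

The homeostatic reading says that a positive B1 produces a negative B2. Yet identical records arise if B2 is zero and C2 is negative. Parental controls lack both contributions, and the camera sees only their sum. We therefore need flies in which C is removed, measured in both periods.

1. Prepare driver > CsChrimson flies with and without tsh-Gal80, which represses Gal4 in the cord. Prepare driver-only and effector-only controls with and without it too.
2. Verify the removal by imaging a GFP reporter in brain and cord at fixed settings. The cord should go dark while the target stays labelled. A target that expresses tsh cannot be tested this way.
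3. Record everyone together through baseline, stimulation and at least a full recovery day, with the original sex, lighting, retinal feeding and pulse schedule.
4. Calculate E = (experimental sleep − its baseline) − (control sleep − its baseline) for each period.
5. Estimate E with Gal80 minus E without Gal80, with a confidence interval, separately for each period. Lost significance alone does not establish a difference.

Comparable induction with no later drop means the drop requires tsh-expressing cells, probably in the cord, and should not be called rebound. Weaker induction is ambiguous because it could also shrink a real rebound. Persistence of both effects permits homeostasis without proving it, and loss of both prevents assigning either to the brain target alone.

B covers all remaining labelled cells, so naming a region takes further drivers, and confirming sleep takes arousal tests. The supporting evidence is limited to one heat-activated driver, so treat the split as something to test in this rig.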